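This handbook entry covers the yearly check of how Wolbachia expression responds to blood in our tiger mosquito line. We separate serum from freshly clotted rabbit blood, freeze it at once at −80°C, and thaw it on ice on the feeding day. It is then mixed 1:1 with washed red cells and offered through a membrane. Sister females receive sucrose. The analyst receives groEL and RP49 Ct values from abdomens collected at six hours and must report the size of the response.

Expression after feeding reflects how the meal was prepared. Heat-inactivated serum can mask a Wolbachia response, so heated meals need a matched unheated group to support claims about blood. Our serum goes from clot to freezer to feeder without that treatment, so the standard analysis applies.

1. Keep the two existing groups, because the blood group is already unheated.
2. Calculate 2^−ΔCt from groEL Ct minus RP49 Ct, because the host reference corrects for RNA input.
3. Report blood versus sucrose with a confidence interval, because readers need both the effect and its precision.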